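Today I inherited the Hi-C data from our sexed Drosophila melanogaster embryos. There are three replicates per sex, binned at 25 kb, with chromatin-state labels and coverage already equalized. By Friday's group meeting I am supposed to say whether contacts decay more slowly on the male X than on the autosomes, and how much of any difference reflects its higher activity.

I expect a slope roughly 0.1 less negative, but I cannot credit it all to activity. Equal coverage leaves the X unpaired. My instinct says missing inter-homolog contacts should steepen its curve, yet that ignores refolding. A solitary fibre probably flexes more and reaches distant sites relatively more often. I will run tethered and untethered polymer simulations separately, with identical state labels, and take their slope difference as pairing's share. Because this is one model's prediction, I will also see whether inactive X chromatin flattens in males relative to females.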